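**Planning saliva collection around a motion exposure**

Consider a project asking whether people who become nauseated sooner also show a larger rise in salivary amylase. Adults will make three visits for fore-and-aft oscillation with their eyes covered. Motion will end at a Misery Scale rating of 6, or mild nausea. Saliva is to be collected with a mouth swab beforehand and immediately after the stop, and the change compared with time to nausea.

The second sample falls just when vomiting can occur. Over repeated visits, approximately one adult in four retches or vomits at least once in the 30 seconds after reporting 6. Immediate swabbing thus risks both a spoiled sample and an obstructed mouth. Lower cutoffs of 4 or 5 sacrifice the nausea endpoint, and, like direct questioning about nausea, offer only possible protection. For this project, retain 6, obtain consent for vomiting, and set out bags and cleaning materials. Observe everyone for five minutes before sampling, and flag any specimen taken after retching or vomiting.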